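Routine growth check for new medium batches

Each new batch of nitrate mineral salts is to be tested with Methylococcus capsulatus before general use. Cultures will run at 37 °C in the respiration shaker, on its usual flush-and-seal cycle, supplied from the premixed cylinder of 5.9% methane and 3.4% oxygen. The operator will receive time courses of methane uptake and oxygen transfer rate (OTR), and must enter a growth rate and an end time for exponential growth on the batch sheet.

1. Load fills of 5, 10 and 20 mL, and align their exponential phases if lags differ. Transfer limitation makes fuller flasks slow sooner and level off lower.

2. Estimate each oxygen ceiling from a shake-flask correlation, as transfer coefficient times saturation concentration for this cylinder. Plateaus near those ceilings, with methane uptake well under its own capacity, identify oxygen transfer as the limit.

3. Plot ln(OTR) against time and mark the end of its first straight section. This step matters most, because on this gas the climb starts slackening around six to nine hours before the plateau. Using the plateau as the boundary makes the end time late and the batch look slow.

4. If all fills bend alike, vary nitrate and see whether the bend shifts. Never blame the medium for rounding alone. Do not clear it on plateau height either, since this nitrogen fixer reaches the same plateau more slowly when nitrate runs short.

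5. Enter the marked time and the slope of the straight section, omitting all later readings from the fit.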